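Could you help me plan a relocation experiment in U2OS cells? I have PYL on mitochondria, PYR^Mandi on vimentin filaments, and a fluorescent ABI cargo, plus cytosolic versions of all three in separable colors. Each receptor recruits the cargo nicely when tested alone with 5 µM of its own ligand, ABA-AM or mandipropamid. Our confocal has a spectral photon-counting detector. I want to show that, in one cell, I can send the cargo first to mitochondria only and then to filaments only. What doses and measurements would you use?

The main change is to lower your ABA-AM. PYR^Mandi is described as insensitive to ABA, but at 5 µM the ester weakly drives it to bind ABI, even alongside PYL. Some cargo would probably reach the filaments during your first stage. Mandipropamid has no detectable effect on PYL. Testing each receptor with only its own ligand cannot reveal this asymmetry.

1. Coexpress the three cytosolic constructs and test each ligand at 5 µM against both receptors. Then run a descending ABA-AM series that includes 200 nM.
2. Measure binding by raster spectral image correlation spectroscopy, keeping cells whose three intensities are within threefold of one another.
3. For each receptor and ABI, calculate R = max(Gij/Gi, Gij/Gj). Gij is the cross-correlation amplitude, and Gi and Gj are the autocorrelation amplitudes.
4. Fit a diffusion model to each cross-correlation. A small signal with meaningful parameters counts as weak binding. Assign zero when noise prevents meaningful convergence.
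5. Measure unlinked fluorophores and tandem fusions that same day, and calculate efficiency as (R − R_unlinked)/(R_tandem − R_unlinked).
6. Pick a dose that combines tolerable leak with enough PYL binding. Near 200 nM ABA-AM, expect less than 10% off-target binding and recruitment within about ten minutes. At matched submicromolar doses, ABA-AM may give only about half the intended binding that mandipropamid does.
7. Return to the anchored receptors and measure cargo colocalization with both structures before and after treatment.
8. For the switch, apply 200 nM ABA-AM, release the cargo with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid. Adjust these if your titration calls for it.

These are starting doses, supported by limited COS-7 evidence, so let your U2OS measurements decide. Residual ABA affinity in the mutated pocket is the likely explanation, but it is untested. Report any remaining filament recruitment when you describe the first stage.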